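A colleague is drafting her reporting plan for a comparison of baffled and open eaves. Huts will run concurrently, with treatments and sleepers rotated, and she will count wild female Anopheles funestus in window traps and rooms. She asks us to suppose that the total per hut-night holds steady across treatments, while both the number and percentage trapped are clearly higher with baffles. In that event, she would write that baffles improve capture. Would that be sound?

Yes, that reading would be sound. A trap percentage misleads when it rises alongside a falling room count and the trap itself shows no detectable gain. Baffles can produce that pattern with female anophelines, although outcomes vary among labs and each group should check its own counts.

In her scenario, the number trapped clearly increases and the total holds. The denominator has not shrunk, so the higher percentage reflects more mosquitoes in the trap. Running the huts together and rotating them also guards against mistaking a good night, hut or sleeper for a treatment effect.

She can use her routine analysis, comparing percentages with adjustment for hut, sleeper and date and giving a confidence interval. The usual table of trap, room and total counts will let readers see the increase. Her statement should name the species, trap and baffle design, and leave aside how the baffles work, since she will not be measuring entry or exit.

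Approve the plan. If the counts come out as she supposes, she should report that baffles improve capture.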